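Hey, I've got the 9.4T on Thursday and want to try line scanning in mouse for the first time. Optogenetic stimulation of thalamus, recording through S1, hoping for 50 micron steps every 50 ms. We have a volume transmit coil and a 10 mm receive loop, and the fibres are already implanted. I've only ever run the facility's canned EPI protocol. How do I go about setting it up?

Use a FLASH sequence with phase encoding off, readout perpendicular to S1, and two saturation bands leaving a 0.5 to 1 mm strip. Ask the facility today about disabling phase encoding, and rehearse on a phantom.

Start with TR 50 ms, TE 15 ms, a 15 to 20 degree flip, a 0.5 mm slice, and 128 points over 6.4 mm.

On Thursday, find the activation with your EPI, shim locally, and check saturation with phase encoding on. Trigger the laser from the scanner, trying 2 seconds of 10 ms pulses at 10 to 20 Hz, every 20 seconds, for 30 trials. Keep the mouse at 37°C, mask stray light, and plan an opsin-negative control for heating.

Save the raw data, since standard reconstruction may fail. If signal is poor, use 100 micron steps.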